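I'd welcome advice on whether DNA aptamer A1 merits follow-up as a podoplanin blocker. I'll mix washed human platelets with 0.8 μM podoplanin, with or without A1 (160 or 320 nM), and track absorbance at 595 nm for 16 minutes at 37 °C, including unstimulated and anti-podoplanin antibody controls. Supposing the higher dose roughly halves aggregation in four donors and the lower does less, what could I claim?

Let's imagine that A1 later proves useless as a podoplanin blocker, although our unstimulated platelets stayed quiet and the antibody worked. Those controls show that aggregation depends on podoplanin, but neither tells us what adding DNA does. Could any single-stranded DNA have given our result?

We would need it to halve aggregation at 320 nM, which is roughly 4–8 μg/ml for a typical aptamer length. That is a modest amount of polyanion, and ordinary phosphodiester DNA is not expected to be a general platelet inhibitor at that level. Washing removes most plasma clotting factors through which it might act, and acidic podoplanin is an unlikely partner for indiscriminate electrostatic binding. Phosphorothioate backbones can affect platelets, but typically activate them, and we have no indication that A1 has one. DNA also absorbs essentially nothing at 595 nm. So we can rate a generic DNA effect as unlikely to explain a halving.

Next we should check the arithmetic, since we have less aptamer than protein. With one-to-one binding, 320 nM A1 can occupy at most 40% of 0.8 μM podoplanin, and 160 nM at most 20%. Is that enough? It can be, because platelet activation depends on CLEC-2 clustering and is amplified by secretion, so removing part of the stimulus can cause a disproportionate fall in aggregation. The result is plausible with tight binding, although we cannot read an affinity from it.

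We could therefore claim that A1 partially inhibits podoplanin-induced aggregation of washed human platelets, by about half at 320 nM and less at 160 nM, across four donors. That merits follow-up as a candidate blocker. In that follow-up, we would use a scrambled sequence, an unrelated agonist such as collagen, and a podoplanin–CLEC-2 competition assay to establish specificity and mechanism, then widen the dose range and test it in plasma.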